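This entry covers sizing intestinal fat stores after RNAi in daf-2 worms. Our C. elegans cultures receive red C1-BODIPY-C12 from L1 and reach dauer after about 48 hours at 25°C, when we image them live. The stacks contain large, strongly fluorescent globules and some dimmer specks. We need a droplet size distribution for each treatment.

1. Confirm dauer day 0. The brightest objects are then mostly lipid droplets, whereas in late non-dauer larvae they are gut granules.
2. Image daf-2; glo-4 animals at that same stage, with identical labelling and settings. They lack gut granules, so they test the assignment under our conditions.
3. If the globules remain, include them when sizing. Rejecting bright objects would throw away real droplets.
4. If the globules vanish, size droplets in fixed, stained animals, because the live signal probably came from granules.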